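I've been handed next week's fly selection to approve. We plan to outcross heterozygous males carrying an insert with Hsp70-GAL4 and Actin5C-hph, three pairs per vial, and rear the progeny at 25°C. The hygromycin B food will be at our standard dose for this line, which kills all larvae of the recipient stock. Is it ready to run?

Escapers are the obvious concern, but the dose is lethal to the recipient background.

Seeing Hsp70 and hph together with no heat step does make me pause. When protection depends on an inducible promoter left idle, its leak may be inadequate. Hsp70-driven hph can fail in this way, probably from low expression, and then needs repeated 37°C shocks during development.

That requires the resistance gene itself to be under the inducible promoter. In this insert, Hsp70 drives GAL4, while hph has the constitutive actin promoter. There is no dormant resistance for heat to call up.

The plan can run as written. I'll set up the crosses at the standard dose, leave them at 25°C, and collect adults through day 21.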